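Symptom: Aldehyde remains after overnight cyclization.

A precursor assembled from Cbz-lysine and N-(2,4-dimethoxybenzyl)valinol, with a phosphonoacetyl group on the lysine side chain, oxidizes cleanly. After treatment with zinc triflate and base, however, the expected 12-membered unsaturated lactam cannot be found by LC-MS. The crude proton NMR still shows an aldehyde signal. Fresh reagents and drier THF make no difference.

Likely cause: The dimethoxybenzyl (Dmb) group is on the wrong nitrogen. Although a tertiary central amide may help the chain fold, this one adjoins the aldehyde and probably obstructs attack. Simply omitting Dmb usually allows only low to moderate yields.

Remedy: Rebuild with Dmb on the lysine ε-nitrogen and leave the valinol amide as NH. Treat Nα-Cbz-lysine overnight with 2,4-dimethoxybenzaldehyde (1.3 equivalents), NaBH₃CN and acetic acid in methanol at 40 °C. React the collected solid with diethylphosphonoacetyl imidazolide (2 equivalents) in aqueous dioxane containing Na₂CO₃. Attach plain valinol with PyAOP/DIPEA.

Generate the aldehyde with Dess–Martin periodinane (1.2 equivalents, dichloromethane, 90 minutes) and wash with thiosulfate and bicarbonate. Deliver it over two hours into Zn(OTf)₂/TMEDA/triethylamine (2.2/1.2/4 equivalents) in THF to reach about 5 mM. Allow it to react overnight at room temperature.

Verification: The aldehyde signal should give way to vinyl signals coupled at about 15 Hz, and MS should show monomer. The placement effect has not been mapped across side chains, so compare both isomers on a small scale.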